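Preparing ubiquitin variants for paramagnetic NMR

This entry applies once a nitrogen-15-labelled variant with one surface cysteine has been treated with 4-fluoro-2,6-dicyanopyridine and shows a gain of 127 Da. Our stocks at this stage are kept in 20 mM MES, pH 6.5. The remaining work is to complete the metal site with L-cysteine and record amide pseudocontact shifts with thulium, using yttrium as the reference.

1. Exchange the stock into 50 mM Tris-HCl, pH 7.5, containing **300 mM NaCl**. The condensation depends on salt, which our storage buffer lacks.
2. In that buffer, combine 50 µM protein, **0.5 M cysteine** and 10 mM TCEP, readjust the pH, and leave for 30 minutes at 25 °C. The millimolar doses familiar from related ligations are inadequate even overnight, and below 100 mM the reaction tends to stall at one nitrile despite the salt. TCEP keeps cystine from precipitating.
3. Confirm a mass 335 Da above the unmodified variant, because a gain of 231 Da means a half-built site. If it falls short, verify the NaCl and cysteine concentrations before suspecting oxidation or waiting longer.
4. Only then return to MES, since desalting early leaves the tag unfinished.
5. Add 6850 M⁻¹ cm⁻¹ to the extinction coefficient at 280 nm. The tag absorbs more than ubiquitin does, so ignoring it badly inflates the concentration.
6. Titrate to roughly 0.6 metal ions per tag. Much more risks broad lines and precipitation.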